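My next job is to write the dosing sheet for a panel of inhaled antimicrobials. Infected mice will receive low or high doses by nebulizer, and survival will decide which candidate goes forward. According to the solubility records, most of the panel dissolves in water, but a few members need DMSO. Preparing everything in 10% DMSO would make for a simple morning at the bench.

That shortcut works only if the solvent affects every arm equally. DMSO appears able to remove most or all of a high dose's benefit while shifting a low dose's benefit either way. Subtracting a sham can't repair that, and I might discard our best candidate.

So the soluble compounds go in sterile water. The rest get the lowest shared DMSO percentage that holds their top doses in solution. Each vehicle gets an infected sham, run at the same time.

To connect the two sets, I need bridging arms in which soluble compounds are also given in the DMSO vehicle. I want both doses, but the high dose comes first if mice are scarce. For each dose I'll calculate this survival contrast, with a confidence interval:

Interaction = (treated in DMSO − DMSO sham) − (treated in water − water sham).

If the vehicle changes the benefit, my rankings stay within vehicles. The concern rests on limited evidence with silver complexes, so the bridges must tell me whether it applies to our drugs. A wide interval would leave that open.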